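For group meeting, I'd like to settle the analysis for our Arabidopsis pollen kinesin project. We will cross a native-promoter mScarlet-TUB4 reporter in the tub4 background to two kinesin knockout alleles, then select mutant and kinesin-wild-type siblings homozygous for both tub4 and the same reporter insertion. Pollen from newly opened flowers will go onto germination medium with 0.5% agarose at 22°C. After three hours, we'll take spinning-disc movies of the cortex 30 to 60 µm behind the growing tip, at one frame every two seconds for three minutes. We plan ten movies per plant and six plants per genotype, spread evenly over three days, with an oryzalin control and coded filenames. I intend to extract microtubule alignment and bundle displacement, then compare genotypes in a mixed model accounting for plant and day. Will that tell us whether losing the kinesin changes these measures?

We need the kinesin to be the only consistent thing separating the two sets of tubes. Tagged tubulin could alter bundling, but both sets carry the same insertion at the same dosage in the same tub4 background, so that burden is shared. Siblings even out most other inherited variation, and agreement between two alleles would make a linked mutation an unlikely explanation. Because the parents are homozygous, we also know the genotype of every pollen grain we film.

Could we be looking at different cortex in the mutant? If its tubes grow more slowly, the region 30 to 60 µm behind the tip will be older. Still, it should be established shank in both genotypes, well clear of the apical zone, and its wall stays put as the tip advances, so slower growth should not itself register as less bundle movement. An effect arising through growth would still be a consequence of losing the kinesin, though we couldn't call it direct sliding by the motor. A severe germination defect could leave us filming unusual survivors, but that would probably be obvious on the plates.

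What about the measurement? Two-second frames should be fast enough to follow cortical bundles, and bleaching and drift in soft agarose have no clear reason to favour one genotype when days are balanced. Oryzalin checks that the signal depends on microtubules, and coded filenames protect the scoring. The mixed model stops us treating sixty movies as sixty independent plants. Six plants could miss a subtle effect, so a null result will be only as informative as its confidence interval is narrow.

We can take this to group meeting as it stands. It should tell us whether losing the kinesin appreciably changes alignment and bundle displacement in the shank of growing tubes.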